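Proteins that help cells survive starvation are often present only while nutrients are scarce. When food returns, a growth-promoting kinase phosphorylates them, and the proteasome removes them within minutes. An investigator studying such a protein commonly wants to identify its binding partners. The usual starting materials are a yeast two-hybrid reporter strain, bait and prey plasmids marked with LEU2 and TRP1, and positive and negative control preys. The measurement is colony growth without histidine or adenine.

Block the proteasome in the plates themselves, using 75 µM MG-132, 0.003% SDS and 0.5% DMSO. Standard medium supplies the very signal that destroys the protein, so a real partner can score as negative. Inhibiting the kinase is less suitable, because a dose that protects the protein may also stop the growth being measured.

Supplement each liter of agar, cooled to about 55°C, with 5 mL of 15 mM MG-132 in DMSO and 0.3 mL of 10% SDS. Without SDS, ordinary strains absorb little inhibitor. Prepare −Leu/−Trp plates and two separate selections additionally lacking histidine or adenine, along with counterparts containing only DMSO and SDS. Spot tenfold dilutions of all pairs and read them after three days at 30°C.

An interacting pair outgrows the negative control on selection while matching it on −Leu/−Trp. Reduce the dose if the controls struggle only on MG-132. These concentrations are unoptimized and rest on limited evidence, so a negative counts only if an immunoblot shows stabilization. Positives need independent support because the drug spares many proteins.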